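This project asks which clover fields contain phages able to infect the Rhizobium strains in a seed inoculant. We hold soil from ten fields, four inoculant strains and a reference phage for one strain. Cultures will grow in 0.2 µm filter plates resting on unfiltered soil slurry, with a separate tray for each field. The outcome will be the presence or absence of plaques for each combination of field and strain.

**Condition for a valid result.** Every well will be sealed with adhesive PCR film, and a negative will count only if the well retains its volume. Slurry does not dependably replenish loosely covered wells, so a standard lid could reduce broth titres and eliminate recovery from agar. Venting is not required for phage entry, and aerobic hosts can support enrichment when sealed. Breathable film will not be substituted, as it is unvalidated.

**Generating the data.**

1. We will take off the underdrains and prepare each strain in both broth and 0.5% agar with 1 mM CaCl2. Fast growers will start near 10^5 CFU/mL, and slow growers will start higher.
2. We will record fill levels and press film onto every rim, leaving no gaps and avoiding force on the membranes.
3. Plates will rest on slurry in lidded trays, with Parafilm around the joints, for 68 hours at 20 °C and 100 rpm.
4. After recording levels again, we will mix 100 µL of phage buffer into each agar well.
5. Enrichments will be moved to a new filter plate with its underdrain attached, spun into a collection plate at 2,000 × g for 10 minutes, and assayed on their own hosts.

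**Qualification.** Support for the choice of cover is limited and may not extend to these strains. Before screening, we will therefore run a reservoir containing reference phage at 10^6 PFU/mL and calculate recovery as well titre divided by reservoir titre. We will proceed if recovery is near one without hosts and well above one with the susceptible host. We will also confirm that all four strains grow under film.

**Reporting.** Plaques from either medium will make a combination positive. Plaque-free wells that shrank will be classed as inconclusive and repeated with a corrected seal. Remaining negatives will be reported as no phage detected under these conditions.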